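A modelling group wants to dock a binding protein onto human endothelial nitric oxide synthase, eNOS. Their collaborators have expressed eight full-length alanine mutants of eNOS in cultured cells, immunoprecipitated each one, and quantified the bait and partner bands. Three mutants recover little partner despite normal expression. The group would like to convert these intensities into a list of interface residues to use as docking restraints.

A restraint asserts that a residue lies at the interface, so begin with what produces a band.

Partner signal depends on how much bait was captured. Define R as partner signal divided by precipitated bait signal.

That bait is a mixture, because cells phosphorylate eNOS at the inhibitory site T495. Let f be the phosphorylated fraction, a the binding of unphosphorylated bait, and c the relative binding of phosphorylated bait. A simple model, far from saturation, gives:

R = a × [1 − (1 − c)f].

Docking needs mutations that lower a. However, if c is below one, a mutation that raises f also lowers R, even from hundreds of residues away. One ratio cannot separate these causes, and normal expression does not help. A false restraint could pull the partner onto the wrong surface.

Making the site unphosphorylatable sets f to zero, leaving R = a. The procedure follows from this.

1. Confirm the position of T495 in the construct.
2. Make wild type, T495A and each candidate on both backgrounds. For n candidates this takes 2n + 2 constructs, or 18 here.
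3. Precipitate them together and blot for bait, partner and phospho-T495, with T495A as the antibody's negative control. Phospho signal divided by bait tracks relative changes in f.
4. Calculate S = R(single)/R(wild type) and D = R(double)/R(T495A). The separate denominator prevents a general gain from removing inhibition from being counted as rescue.
5. If S is low, phosphorylation is raised and D is near one, omit the restraint, because the effect is probably regulatory. Neighbouring residues may still make contacts.
6. If D recovers partly, treat the residue as unresolved. If both ratios remain low, check folding and a second partner before using it as a tentative restraint.

The model does not establish that T495 affects this partner, which is what the panel tests. Co-precipitation also cannot prove direct contact, so the docked interface needs independent validation.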